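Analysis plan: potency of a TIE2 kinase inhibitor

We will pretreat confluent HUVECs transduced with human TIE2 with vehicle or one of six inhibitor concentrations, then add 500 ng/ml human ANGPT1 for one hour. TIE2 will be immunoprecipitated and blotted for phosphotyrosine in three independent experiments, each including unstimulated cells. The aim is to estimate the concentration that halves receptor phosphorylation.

Divide each phosphotyrosine band by its total TIE2 band, so that uneven receptor recovery cannot pass for inhibition. Subtract the unstimulated value, express the result relative to ANGPT1 plus vehicle, and fit a concentration-response curve.

Faint bands can mislead when the question is whether a ligand works at all. Mouse Angpt4 blots weakly in these cells despite activating TIE2 at junctions, where imaging detects it. Our stimulus, however, is ANGPT1, which gives a clear band against which to measure a decline. We will therefore estimate potency from the blots as usual.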